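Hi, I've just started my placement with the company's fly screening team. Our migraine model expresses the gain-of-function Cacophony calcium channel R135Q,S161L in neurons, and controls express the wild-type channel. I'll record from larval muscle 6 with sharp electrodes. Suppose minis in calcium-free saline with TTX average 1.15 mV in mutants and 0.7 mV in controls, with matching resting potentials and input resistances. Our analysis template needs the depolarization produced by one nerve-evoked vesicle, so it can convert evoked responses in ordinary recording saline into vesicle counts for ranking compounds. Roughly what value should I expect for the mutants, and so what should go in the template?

The template assumes that an average mini represents one vesicle, and that assumption needs examining in this mutant. Matching resting potentials and input resistances argue against a difference in driving force or passive muscle properties. They do not establish how many vesicles contribute to each event.

TTX removes sodium spikes, and with them release caused by spontaneous nerve firing. It does not block Cacophony, and a gain-of-function channel may open more readily near rest. Calcium-free saline greatly reduces influx, but without a chelator it still carries trace calcium, and it does not necessarily empty intracellular stores. A terminal that has developed with excessive calcium entry may have altered store release, capable of triggering several vesicles almost together. These conditions therefore do not guarantee single-vesicle events.

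Could each vesicle really produce 64% more depolarization? Larger vesicles or more sensitive muscle receptors would do that, and neither is excluded. However, the transgene is neuronal and directly affects the trigger for fusion, so either explanation requires an additional change. Synchronized release follows more directly, and a mixture of 0.7 mV singles with doubles and occasional triples could easily average 1.15 mV. Poor detection of small events seems less likely to explain the gap in otherwise matched recordings.

The distinction matters because dividing by 1.15 instead of 0.7 lowers vesicle counts by about 40%. A fixed divisor preserves the order of compounds within the mutant group, but the wrong one could make excessive release look normal beside controls.

Expect about 0.7 mV per evoked vesicle in mutants, and enter that as a provisional, control-derived value. I am only moderately confident: the 1.15 mV mean risks including multivesicular events, but this is unproven. Before reporting absolute counts, check that mutant and control mini histograms in ordinary recording saline share a lowest peak near 0.7 mV.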